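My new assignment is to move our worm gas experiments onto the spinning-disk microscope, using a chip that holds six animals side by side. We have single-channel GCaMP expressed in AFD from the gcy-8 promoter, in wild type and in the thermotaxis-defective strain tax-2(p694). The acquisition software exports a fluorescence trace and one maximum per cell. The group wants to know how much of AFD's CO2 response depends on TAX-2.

I need another strain before I fill the chip. The p694 lesion is in the promoter, and poor thermotaxis does not prove that AFD has lost all TAX-2 function. AFD's late CO2 rise grows in p694 but disappears in the null tax-2(ot25), so our current pair would make that rise look independent of the gene on any microscope.

1. I will cross the same GCaMP transgene into ot25 and sequence both alleles. Because gcy-8 activity falls in the null, I must keep and genotype faint progeny. The p694 strain stays as a comparison at normal brightness.
2. I will measure resting fluorescence and lengthen exposures for the null. Worms in one field share camera settings, so each mutant gets separate loadings with wild-type neighbors, which must not saturate the detector.
3. I will collect 10–20 animals per genotype across several days, delivering 3% CO2 in 21% O2 for three minutes. Mock switches will reveal bleaching and movement, which matter more without a second channel.
4. I will ignore the exported maximum, which mostly reports the spike after CO2 removal. From background-subtracted traces, I will calculate (Ff − F0)/F0 for each phase. For the dip, F0 covers 30–10 seconds before onset and Ff covers 10–30 seconds after it. For the late rise, they cover the 30 seconds before onset and the final 30 seconds of CO2. For the spike, they cover 16–8 seconds before removal and 8–16 seconds after it. Wild-type traces will tell me how to shift these windows for the chip.
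5. Before declaring any phase lost, I will check that a normal-sized change would stand above the noise in the faint cells.

I expect some response to survive in both mutants, and whatever persists in the null points to another pathway. Shared defects will be my firmest findings. Why the alleles disagree is unsettled, and restoring tax-2 specifically in AFD would help test it, once I have checked whether the rescue promoter also depends on tax-2.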